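When you break something on purpose, how do you know what else you broke? Virologists mutate HIV integrase to stop it binding RNA, and blame faulty maturation on that loss. But the same residues bind a host protein, INI1, so the result shows only that the surface matters.

Cell biologists make two substitutions in the scaffold TKS5 to stop lipid binding, and it leaves its membrane compartment. Yet the substitution that really dislodges it disrupts association with a protein. Each time, two losses are booked as one.

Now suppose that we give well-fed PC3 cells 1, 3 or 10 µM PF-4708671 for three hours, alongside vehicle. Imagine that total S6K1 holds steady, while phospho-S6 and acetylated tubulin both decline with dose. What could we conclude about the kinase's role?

You'll want to say that acetylation needs catalysis. But catalysis is our RNA or lipid binding, the thing we meant to remove. There's no mutated surface here, so look at the protein's state. We may also have lost its dephosphorylated form, which possibly supports acetylation.

You have to know this about PF-4708671: it leaves S6K1 inactive but hyperphosphorylated at Thr389. Stress leaves it inactive and dephosphorylated, and generally raises acetylation. So the drug doesn't imitate stress, and steady protein doesn't guarantee intact non-catalytic functions. Conclude only that the drug lowers acetylation. To go further, blot Thr389, test the drug in S6K1-deficient cells, and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants.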